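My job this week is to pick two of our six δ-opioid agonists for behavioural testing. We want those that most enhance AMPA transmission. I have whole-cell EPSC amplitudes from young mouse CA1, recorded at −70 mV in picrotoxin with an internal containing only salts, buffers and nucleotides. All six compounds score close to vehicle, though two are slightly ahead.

A quick ranking could select noise and discard active compounds. Polyamine washout can enlarge EPSCs beforehand, even at −70 mV, exhausting the unblocking through which δ agonists and tianeptine seem to work independently of inhibition.

I will rank only after repeating the recordings with 100 µM spermine in the pipette and confirming flat amplitudes from break-in. Since this may not hold in every lab, I will alternate with spermine-free cells. Any compound with µ activity also needs testing with and without GABA-A blockade, because direct µ enhancement remains contested.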